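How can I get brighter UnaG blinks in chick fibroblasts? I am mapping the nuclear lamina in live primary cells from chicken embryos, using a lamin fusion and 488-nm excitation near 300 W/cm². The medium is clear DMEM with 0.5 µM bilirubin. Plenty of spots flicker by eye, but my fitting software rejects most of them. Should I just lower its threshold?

A lower threshold mostly admits noise. Remove dissolved oxygen instead: keep your bilirubin and freshly add 560 µg/mL glucose oxidase and 400 µg/mL catalase, in DMEM with 2% w/v glucose and 75 mM HEPES, pH 8.

Although UnaG needs photo-oxidation to turn off, it keeps blinking in this mixture, with roughly fivefold longer flashes and more photons each. It may sound harsh for living cells, but it protects them under strong blue light. That evidence comes from one monkey line, so monitor your fibroblasts' internal movement and viability for several hours against unilluminated controls.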